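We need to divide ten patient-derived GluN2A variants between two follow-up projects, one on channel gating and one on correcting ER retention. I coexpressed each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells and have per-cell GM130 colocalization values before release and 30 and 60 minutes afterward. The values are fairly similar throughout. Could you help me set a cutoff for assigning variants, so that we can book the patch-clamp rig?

The usual cutoff would call a variant retained when its Golgi signal fails to rise, but that could send all ten to your retention project. Even normal GluN1/GluN2A can arrive at the surface within an hour with no detectable GM130 enrichment. Base the assignments on surface delivery.

1. Check the behavior in your cells, as other groups' results are mixed. Measure wild type both ways, alongside GluN1/GluN3A, which should show Golgi enrichment at 30 minutes. If only GluN3A enriches but wild-type GluN2A reaches the surface, set your colocalization values aside.
2. Treat every variant with 1 µM ligand for 60 minutes, with matched untreated wells. Fix and stain the extracellular mNeonGreen without detergent.
3. Express background-corrected staining relative to each cell's own green fluorescence, then to released wild type.
4. Send variants near wild type to gating first. Prioritize those at roughly a tenth of normal for retention work. Those down by about a third may need both projects.

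Before committing a variant to retention work, look for a matching steady-state deficit and use antibody uptake if faster internalization is plausible.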